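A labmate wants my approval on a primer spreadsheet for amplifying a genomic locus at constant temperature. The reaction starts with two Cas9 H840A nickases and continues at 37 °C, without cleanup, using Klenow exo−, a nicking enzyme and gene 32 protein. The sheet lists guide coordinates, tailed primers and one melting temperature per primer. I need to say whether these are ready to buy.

Most people would match the flaps and accept a healthy overall Tm. I can't, because that counts roughly 16 bases whose partners are absent from the first copies. The distant Cas9 evidently blocks Klenow, though this is inferred, leaving only the primer's 3′ overhang to anneal while gene 32 protein works against it. I'll add a column giving the nearest-neighbor Tm of just the bases between the protospacers. Any primer at or below 50 °C gets extended inward until it passes. Otherwise amplification may never turn exponential.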